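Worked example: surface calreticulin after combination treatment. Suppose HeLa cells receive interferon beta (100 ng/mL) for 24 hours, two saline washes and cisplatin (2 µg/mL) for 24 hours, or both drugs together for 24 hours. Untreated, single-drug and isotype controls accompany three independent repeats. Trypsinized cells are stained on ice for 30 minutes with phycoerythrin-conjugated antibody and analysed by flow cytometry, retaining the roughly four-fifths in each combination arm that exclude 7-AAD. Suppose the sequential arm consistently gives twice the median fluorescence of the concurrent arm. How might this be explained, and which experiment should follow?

Let's draw the two timelines. Both arms get 24 hours of each drug, and both are harvested 24 hours after cisplatin starts. In the sequential arm, though, cisplatin meets cells that have already built an interferon response, which saline washes won't erase.

Could unequal killing explain the signal? Leaky cells admit antibody to abundant internal calreticulin, but we exclude those with 7-AAD, and both arms retain about four-fifths. Doubling a median through selection would need a substantial change in the gated population, which similar viability makes unlikely. More early apoptotic cells could contribute, but their surface calreticulin would be real exposure.

What about errors we expect to cancel? Trypsinization and staining are shared, but the extra day could change cell size and autofluorescence. Size alone would require roughly 40% greater diameter to double surface area. That is unlikely with matched cisplatin exposure, and scatter and the isotypes should reveal any large size or background shift.

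The difference that doesn't cancel is time since interferon began, which is 48 hours against 24. Interferon might raise calreticulin slowly on its own. It would have to supply the whole increment to replace priming as the explanation, so we need the interferon-only control harvested after the same 24-hour washout. I would expect some contribution, with sensitisation to cisplatin the better working hypothesis.

The likeliest explanation is therefore that interferon-induced proteins have time to accumulate and strengthen the stress response that brings calreticulin to the surface. Next we should repeat both schedules with JAK1 inhibition during interferon exposure, or IFNAR1 knockout, including time-matched single-drug arms and a common plating and harvest time. We can measure phospho-eIF2α and annexin V alongside. Priming predicts a sequential increase beyond the summed single-drug increases, which disappears when interferon signalling is blocked. If interferon plus washout supplies the increment alone, we have a delayed interferon effect.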